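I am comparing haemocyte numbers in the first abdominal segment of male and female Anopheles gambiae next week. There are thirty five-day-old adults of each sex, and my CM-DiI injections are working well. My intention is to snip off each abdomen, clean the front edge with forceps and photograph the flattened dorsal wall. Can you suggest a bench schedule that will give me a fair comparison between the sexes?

Schedule the photography before you touch the scissors. Both snipping and cleaning injure flight muscle, which then picks up CM-DiI and drowns out the haemocytes beside it. You would undercount in exactly the segment you care about.

Alternate males and females, staggering injections so that nobody waits for the microscope. Use about 75 µM CM-DiI plus 0.75 mM Hoechst 33342 in PBS, with a tiny puncture clear of segment one. After 20 minutes at 27°C, chill the mosquito and secure it whole, dorsal surface up. Ease the wings away without pressing on the thorax, then photograph and count through the cuticle at once. Use the same segment borders throughout and confirm whichever nuclei you can.

On the first morning, check that cells show equally clearly in both sexes, because dark cuticle and depth can hide them. Also dissect several animals after imaging and count them again. The first count minus the second estimates what cutting costs you, and freshly fluorescent fibres show where masking occurs. Compare the sexes using only the intact counts.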